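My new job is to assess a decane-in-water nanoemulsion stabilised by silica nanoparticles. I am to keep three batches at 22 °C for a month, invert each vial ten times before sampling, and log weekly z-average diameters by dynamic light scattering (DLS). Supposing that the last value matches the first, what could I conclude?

Creaming could skew my sampling, but the inversions should take care of that. The weaker link is that I would measure every size at once and keep only one summary figure. A population can spread out with little movement in its average, since an average carries no record of width.

Here I might call the emulsion unchanged while slightly soluble decane migrates into larger droplets. Copolymer-stabilised dodecane nanoemulsions can coarsen behind a nearly constant z-average. The reason is unknown, so for silica I have only a suspicion.

Matching values would therefore let me write just this: "The z-average was unchanged within repeatability, and the extent of coarsening is undetermined." To say more, I need the full distribution, from a method that sorts droplets by size. I will book the analytical centrifuge for day zero and each week afterwards, overlay the volume-weighted curves, and look for widening, a coarse tail or a second population beyond replicate scatter. I will also save the DLS polydispersities, and count a clear rise as broadening even if the z-average never moves.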